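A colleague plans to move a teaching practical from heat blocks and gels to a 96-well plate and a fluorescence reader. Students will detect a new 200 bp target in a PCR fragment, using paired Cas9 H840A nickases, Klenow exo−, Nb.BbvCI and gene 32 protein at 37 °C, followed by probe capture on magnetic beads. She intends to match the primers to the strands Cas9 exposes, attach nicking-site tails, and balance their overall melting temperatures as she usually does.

Add a 3′ overhang to both primers, and make each one long enough to have a predicted melting temperature over 50 °C when calculated in isolation. It should continue from the flap-binding segment into the paired DNA between the Cas9 sites, probably for 15–25 bases.

As drafted, her primers stop where the flaps stop. Such primers fail to amplify exponentially with these enzymes at 37 °C, and moving the reaction into a plate does not change that. Balancing their overall melting temperatures would only give her a well-matched pair that does not work. The bead readout detects about tenfold less input than a gel, but it cannot stand in for exponential amplification.

The rest of the practical can stay. A 15-minute Cas9 preincubation and a 90-minute amplification will fit an afternoon, using 50 nM of each primer and 2 µM gene 32 protein. Each group should have one well without Cas9 and one without template. She should redesign the two 3′ ends and then order the class supply.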